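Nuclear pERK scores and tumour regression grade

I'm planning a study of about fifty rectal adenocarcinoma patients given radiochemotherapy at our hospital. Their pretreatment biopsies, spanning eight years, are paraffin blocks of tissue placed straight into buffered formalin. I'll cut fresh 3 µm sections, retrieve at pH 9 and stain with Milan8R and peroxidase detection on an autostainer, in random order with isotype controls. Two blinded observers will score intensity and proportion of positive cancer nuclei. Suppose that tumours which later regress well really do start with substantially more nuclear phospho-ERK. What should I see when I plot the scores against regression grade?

Milan8R recognizes ERK1/2 phosphorylated on its activation loop, and peroxidase detection turns bound antibody into a deposit whose intensity and extent broadly track the phospho-ERK preserved at fixation. That phosphate can be lost quickly in unfixed tissue, but small biopsies placed straight into formalin fix promptly, and heating at pH 9 exposes the epitope again.

Could eight years of storage obscure the difference? Block age would have to cause severe signal loss or be closely tied to response. Antigens generally keep much better inside paraffin blocks than on stored slides, and you are cutting fresh sections, so any age effect should add only modest scatter against a substantial biological difference. Random staining order and blinded scoring also keep batch and observer effects from lining up with outcome.

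You should therefore see higher nuclear scores with better regression. Good responders should tend to have more positive cancer nuclei and stronger staining, while poor responders should cluster towards weak or absent staining, with isotype controls essentially blank. The slope will be upward on the Dworak scale, where higher grades mean more regression, and downward on the Mandard scale, where they mean less. With about fifty patients, expect overlap between neighbouring grades and noisy medians in the smallest groups, but a clear overall shift between good and poor responders.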